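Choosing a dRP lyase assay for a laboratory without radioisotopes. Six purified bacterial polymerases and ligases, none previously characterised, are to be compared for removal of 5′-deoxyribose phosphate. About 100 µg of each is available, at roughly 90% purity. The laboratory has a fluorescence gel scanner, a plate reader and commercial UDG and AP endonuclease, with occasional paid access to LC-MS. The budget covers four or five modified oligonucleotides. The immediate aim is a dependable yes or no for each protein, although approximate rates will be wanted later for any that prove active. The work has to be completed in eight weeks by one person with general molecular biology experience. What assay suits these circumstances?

I'd use a fluorescent gel assay. Order a roughly 35-mer with a central uracil and 3′ FAM, its complement, and a labelled, 5′-phosphorylated product marker. Generate dRP freshly with UDG and AP endonuclease.

This leaves a gap, which Bacillus subtilis LigD apparently needs filled before removing dRP. Yours might too, so also test a filled substrate: anneal the complement to two abutting strands, the downstream one carrying 3′ FAM and an extra, unpaired 5′-phosphorylated deoxyuridine, then treat with UDG alone.

Incubate 50 nM substrate with 50 and 500 nM protein in HEPES, pH 7.5, with 50 mM KCl and EDTA in excess over magnesium, for 5 to 30 minutes at 30°C. Add fresh sodium borohydride to 100 mM for 30 minutes on ice, precipitate, and resolve by 20% urea PAGE. Include Pol β and no-enzyme controls, since dRP is lost spontaneously. Time courses will provide rates later.

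At 90% purity, contaminants could give false positives, so check that borohydride trapping on whichever substrate worked labels a protein of the expected size on SDS-PAGE. Save LC-MS for ambiguous products.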